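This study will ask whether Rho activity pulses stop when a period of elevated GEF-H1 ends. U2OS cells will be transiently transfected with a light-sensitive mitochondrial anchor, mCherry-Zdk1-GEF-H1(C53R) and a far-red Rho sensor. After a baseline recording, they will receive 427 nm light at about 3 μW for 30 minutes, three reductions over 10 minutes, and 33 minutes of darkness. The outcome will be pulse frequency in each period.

Construct and sample size. We will use NTOM20-CCL-moxBFP-CCL-LOV2, although its margin over plain TOM20-LOV2 remains unquantified. Even with this anchor, roughly half of cells fail to recapture the cargo after extended illumination. We will therefore record twice the number required.

Eligibility. Lamp status cannot define the end of stimulation, so cargo return will be scored first, with the Rho channel hidden. Cytosolic mCherry will be measured by epifluorescence in a region avoiding the nucleus and dense mitochondria. Eligible cells must show an increase under light, followed by a decline toward baseline with renewed mitochondrial signal.

Primary analysis. Within each eligible cell, we will compare pulse frequency before, during and after illumination, and plot it against cytosolic cargo. Pooling all cells could make pulses appear self-sustaining when free GEF-H1 is still driving them.

Reporting and interpretation. We will give the numbers recorded, excluded and retained for each transfection. Continued pulsing without recapture will carry no weight on reversibility. We will call the response reversible if pulsing returns toward baseline as cargo falls in eligible cells.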